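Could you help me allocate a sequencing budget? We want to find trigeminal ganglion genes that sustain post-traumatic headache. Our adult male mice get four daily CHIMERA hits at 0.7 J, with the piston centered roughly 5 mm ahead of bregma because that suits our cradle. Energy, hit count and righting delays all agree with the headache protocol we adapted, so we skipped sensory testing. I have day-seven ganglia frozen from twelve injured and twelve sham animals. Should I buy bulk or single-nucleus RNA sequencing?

Your piston lands about 5 mm ahead of bregma, so these ganglia may come from mice with little or no facial allodynia. That shift can preserve the righting delay while nearly eliminating the drop in periorbital threshold. Either platform could then give you a gene list unrelated to headache.

Hold the order and do the following.

1. Measure Egr1 by qPCR in some of the banked ganglia. Raised brain Gfap or Aif1 would not validate the cohort, because forward hits also activate glia.
2. Adjust the cradle using external landmarks, and confirm with an inked piston that you can hit over bregma.
3. Run sham, forward and bregma groups, keeping impacts at 0.7 J. Score grimace around day five after the last hit, thresholds on day six and ganglion Egr1 around day seven.
4. Estimate the threshold difference between sites with a confidence interval. The evidence on placement is narrow, and forward hits might cause spontaneous or differently timed pain.

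Spend the budget on animals with a confirmed phenotype. Bulk sequencing buys more replicates for initial discovery, and your frozen tissue may serve as an injured comparison.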